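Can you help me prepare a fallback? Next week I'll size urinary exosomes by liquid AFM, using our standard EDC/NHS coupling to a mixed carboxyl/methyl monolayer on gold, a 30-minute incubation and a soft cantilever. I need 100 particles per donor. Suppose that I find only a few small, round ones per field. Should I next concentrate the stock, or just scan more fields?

Either could get you to 100, but first ask how a particle comes to be counted. It has to stick to a support and survive being stuck. When fragile things pass through such a filter, low yield can signal a biased sample, and collecting more simply measures the bias more precisely.

On your gold, membranes are probably dragged flat by hydrophobic contact and direct anchoring. Volume-equivalent diameters also fall to about half, possibly because vesicles rupture or the larger ones are not captured. Fragments and small survivors can look round, so you might decide that your donors make unusually small exosomes, all nicely preserved.

I would change the surface next, since a volume correction cannot put missing vesicles back. Unlikely as it seems for a polycation, poly-L-lysine with glutaraldehyde on mica holds more exosomes and leaves them taller. Apply 0.01% poly-L-lysine, 0.2% glutaraldehyde and your vesicles in amine-free buffer in turn, for 30 minutes apiece with thorough PBS rinses. Plot height-to-diameter ratio against volume-equivalent diameter, where a downward slope means that larger vesicles flatten more. This advice rests on little evidence, so run one donor's stock on both surfaces and keep the one that better matches its sizes by electron microscopy.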